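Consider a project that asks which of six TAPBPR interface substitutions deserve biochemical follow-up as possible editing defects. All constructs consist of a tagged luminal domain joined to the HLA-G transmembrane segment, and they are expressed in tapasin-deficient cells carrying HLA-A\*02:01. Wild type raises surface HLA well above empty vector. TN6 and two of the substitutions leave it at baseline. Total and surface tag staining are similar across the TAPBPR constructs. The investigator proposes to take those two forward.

Accept TN6 as the negative control and advance the two variants as proposed. Normalize the HLA fluorescence by calculating (variant − vector)/(wild type − vector), and check that their scores stay near zero in independent transfections.

Doubt about this reading arises when TAPBPR retains its natural membrane anchor and cytoplasmic tail. Held mainly inside the cell, that form can restore HLA-A\*02:01 despite the TN6 mutations, apparently by supporting molecules that are still folding. Editing defects can then pass unnoticed.

Here every construct already carries the HLA-G segment and reaches the surface. The baseline TN6 result confirms that rescue in these cells depends on the interface used to bind folded MHC-I. Comparable tag staining also argues against poor expression or delivery as the reason for the two failures.

The planned follow-up can therefore go ahead without recloning the cell assay. Purify both ectodomains and compare their rates of fluorescent peptide loading with that of wild type to establish how much exchange activity each has lost.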